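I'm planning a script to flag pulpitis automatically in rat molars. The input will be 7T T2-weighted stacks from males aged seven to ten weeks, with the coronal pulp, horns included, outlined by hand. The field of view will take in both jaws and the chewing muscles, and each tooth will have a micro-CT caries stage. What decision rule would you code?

Your outline pools parts of a tissue that needn't look alike in health. A detector that searches such a region for unusual values will find its normal extremes in every subject, and do so very reproducibly.

In your masks, those extremes are the horns. They are bright in nearly all sound molars at this age, perhaps as a response to cusp wear, and look much the same under moderate caries. A rule triggered by any bright cluster would flag almost every healthy tooth. Dividing by another part of the pulp won't rescue it, since horns are naturally brighter and inflammation can reach the reference.

Have the script label horn-only brightness as indistinguishable from normal, and search for two other things. The first is enlargement of the bright area, which is how advancing inflammation appears, without a detectable rise in the peak. Try the fraction of coronal pulp above a muscle-normalized threshold, taking the threshold and normal range from age-matched sound teeth. The second is a dark patch at an exposure, where inflammation is worst. For that, divide the maximum in a small region beneath the lesion by the deep masseter maximum in the same slice, confirming with T2 maps that the muscle is stable. The area measure is still unvalidated, so test it on held-out sound teeth and matched histology before running the batch.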